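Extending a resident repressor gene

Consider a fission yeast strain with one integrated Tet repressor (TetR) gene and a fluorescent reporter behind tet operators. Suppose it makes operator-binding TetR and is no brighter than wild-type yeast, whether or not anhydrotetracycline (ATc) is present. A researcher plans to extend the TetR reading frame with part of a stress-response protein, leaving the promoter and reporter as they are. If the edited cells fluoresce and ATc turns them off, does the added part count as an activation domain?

The starting strain is dark even though it already makes TetR that binds the operators. This detail determines how the experiment is read.

ATc releases a fusion in one piece, so shut-off identifies an active domain only where TetR by itself gives no signal. That condition fails in Plasmodium berghei blood stages, where TetR alone can give about as much reporter expression as a repressible fusion and becomes the level to beat. In this yeast, the same TetR, at the same locus and with the same reporter, leaves fluorescence at wild-type background. Signal that appears on extending the protein is therefore attributable to the extension.

The standard assay is sufficient. The researcher grows the edited strain with and without ATc, allows time for existing reporter protein to dilute out, and measures mean fluorescence against wild-type cells in replicate cultures. With fluorescence above background that disappears on treatment, she reports the added part as an activation domain in this strain.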